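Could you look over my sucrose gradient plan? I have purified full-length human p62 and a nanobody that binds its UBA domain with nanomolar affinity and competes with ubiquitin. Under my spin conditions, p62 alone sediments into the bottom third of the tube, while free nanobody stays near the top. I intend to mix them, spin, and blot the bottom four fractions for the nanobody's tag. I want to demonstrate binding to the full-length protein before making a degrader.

Blot the entire gradient for both proteins, including any pellet. A UBA nanobody can break up p62 oligomers even though their PB1 domains are intact. The complex would then sediment slowly, just as it would elute late from a sizing column, and your bottom fractions would falsely suggest no binding.

Spin wild-type p62 alone, the oligomerization-defective K7A/D69A mutant, and nanobody alone. Alongside them, spin a titration that reaches a nanobody excess over p62 subunits, with free nanobody well above the dissociation constant. Look hardest around the mutant's fractions, allowing for about 13 kDa per bound nanobody. Check that p62 missing from the bottom reappears higher up at full length, which separates disassembly from precipitation or cleavage. Then count large particles by negative-stain electron microscopy.

The evidence for disruption comes from a single nanobody, so yours may leave the polymers alone. If it does disperse them, try your degrader on densely clustered cargo, which can gather many receptors itself. For soluble cargo, find a binder that keeps p62 assembled.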